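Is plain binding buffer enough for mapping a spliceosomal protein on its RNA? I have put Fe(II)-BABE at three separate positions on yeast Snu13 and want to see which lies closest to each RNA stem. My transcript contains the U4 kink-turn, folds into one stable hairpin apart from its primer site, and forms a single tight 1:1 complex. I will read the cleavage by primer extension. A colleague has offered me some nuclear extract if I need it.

Go ahead with purified protein and RNA in buffer. Dilute nuclear extract can help when a loosely specific protein cuts at numerous weak sites along an unstructured transcript, probably because other proteins take up those sites. Your RNA is a stable hairpin forming one defined complex, so there is little stray binding to suppress, and extract would mainly contribute radical scavengers. Use enough conjugate to fill the site, cleave with fresh ascorbate and peroxide, and compare normalized bands against mock-conjugated cysteine-free Snu13. Check that each labelled variant still binds normally.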